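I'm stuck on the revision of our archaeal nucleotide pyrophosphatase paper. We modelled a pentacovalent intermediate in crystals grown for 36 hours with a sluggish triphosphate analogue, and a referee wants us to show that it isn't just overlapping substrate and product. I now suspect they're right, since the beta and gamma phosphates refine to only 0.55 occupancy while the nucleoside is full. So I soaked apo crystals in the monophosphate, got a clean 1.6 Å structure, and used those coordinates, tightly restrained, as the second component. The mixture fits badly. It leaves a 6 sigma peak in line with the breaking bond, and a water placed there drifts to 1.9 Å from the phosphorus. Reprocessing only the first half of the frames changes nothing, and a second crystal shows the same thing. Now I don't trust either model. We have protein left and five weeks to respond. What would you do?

I'd rebuild the mixture with a product model from the same co-crystals, aged until the reaction finishes. The referee is probably right. In-line attack inverts the phosphate and moves the phosphorus towards the nucleophile. Product formed in place can keep that pose even without ordered metal or leaving group, whereas soaked monophosphate can adopt a relaxed one. Your peak is probably the product's new oxygen, with the 1.9 Å distance arising because the phosphorus is held in the wrong place. Your controls make radiation damage or a rogue crystal unlikely.

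1. Set up co-crystals today, exactly as before, and don't replenish the analogue. Freeze some as early as possible, then at 36 hours and about 4, 7 and 14 days. Book beamtime for week three.
2. Meanwhile, release the restraints to the soaked coordinates and refine a tetrahedral product with one oxygen in the peak. Start at 0.55 substrate and 0.45 product, with any attacking water assigned only to the substrate state.
3. Analyse washed crystals at each age by HPLC or LC-MS to check those fractions independently.
4. In several aged crystals that have lost the beta and gamma density, build the monophosphate from omit maps, starting from a ligand-free model. An oxygen landing on your peak is independent evidence for the referee.
5. Refit the 36-hour data using your earliest and fully converted structures. The pose may not last in your enzyme, so if the aged product has relaxed to the soaked position, use an earlier point.
6. Compare mixture and pentacovalent models by local difference density and B factors, since R-free will barely distinguish them.

If the mixture clears the peak, withdraw the intermediate and present the time course as evidence for in-line attack. If it doesn't, show both fits and call the density unresolved, because a long-lived pentacovalent species needs independent evidence.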